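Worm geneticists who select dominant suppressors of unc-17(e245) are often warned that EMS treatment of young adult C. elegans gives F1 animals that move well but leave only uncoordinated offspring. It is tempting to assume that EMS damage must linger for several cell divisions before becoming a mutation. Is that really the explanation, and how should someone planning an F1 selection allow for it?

The dependence on parental age is better understood than its cause. When young adults are treated, most fertile F1 candidates yield no suppressed line. When L1 to L3 larvae are treated, nearly all do. Most candidates from L4 parents also transmit, and there is only slight evidence of a modest loss at that stage.

The animals that fail are probably mosaics, with mutant body tissue and a nonmutant germline. Delay is one possible route to that state: if a lesion becomes a permanent mutation only after a variable number of divisions, late treatment could push the event into the embryo. Yet no delay is required. DNA damaged in a gamete first replicates after fertilization, so immediate mispairing on one strand could also give an embryo with two kinds of cell. Both accounts favor earlier treatment, and the procedure is the same under either.

1. Bleach gravid adults and leave the eggs to hatch overnight in M9 buffer.
2. Feed the arrested larvae until they reach the desired stage, from L1 to L3. This choice has the greatest effect on whether candidates become lines.
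3. Expose them to 0.05 M EMS for 4 hours, then wash them. If treating L1s, allow for broods about a third smaller.
4. Distribute the parents over many plates. L1 treatment usually yields clusters of a few mutant siblings, far short of the quarter of a brood predicted by immediate fixation in one of two germ cells. Even so, count only one line per plate as independent.
5. Transfer each suppressed F1 to its own plate and score the F2. Retain the heterozygotes, which give about three-quarters suppressed offspring, and the occasional homozygotes, which give only suppressed offspring. Discard candidates that give none.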